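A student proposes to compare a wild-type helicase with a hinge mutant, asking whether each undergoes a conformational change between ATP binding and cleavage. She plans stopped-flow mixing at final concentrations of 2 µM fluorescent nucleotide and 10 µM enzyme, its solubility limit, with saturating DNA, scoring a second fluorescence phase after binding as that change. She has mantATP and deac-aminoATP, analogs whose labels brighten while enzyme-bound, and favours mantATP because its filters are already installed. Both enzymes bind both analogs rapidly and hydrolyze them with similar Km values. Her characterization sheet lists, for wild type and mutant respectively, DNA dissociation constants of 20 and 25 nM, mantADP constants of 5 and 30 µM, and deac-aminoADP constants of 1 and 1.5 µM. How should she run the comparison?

With 10 µM enzyme and 2 µM nucleotide, the reaction is essentially a single turnover, and fluorescence follows the label through binding, any rearrangement, cleavage and product release. A second phase could come from any step that changes brightness or the fraction bound, so the question is which other steps differ between the enzymes.

DNA affinity can be set aside, because 20 and 25 nM are close and DNA is saturating. Rapid binding and similar Km values give no reason to expect very different initial loading with either analog. The remaining difference is affinity for the diphosphate, which looks irrelevant to a step before cleavage, but determines how much label stays bright afterwards.

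Solving the binding equilibrium at these concentrations leaves about 64% of mantADP bound to wild type and only about 24% bound to the mutant. The mutant should therefore lose much more fluorescence as cleavage proceeds. That decline could be scored as a second phase, or could cancel a real rising phase and make the hinge mutation appear to abolish the change. Which happens depends on rates not yet known, but identical conformational behaviour could give different traces.

More enzyme would keep the product bound, but 90% occupancy for the mutant requires roughly 270 µM, far beyond solubility. Less nucleotide barely helps, since occupancy then approaches only 25%.

For deac-aminoADP, the same calculation gives about 89% bound for wild type and 85% for the mutant. Product loss is then small and nearly matched, which is well worth a change of filters. One ambiguity survives, because bound triphosphate and bound diphosphate need not be equally bright, so a second phase could still accompany cleavage instead of preceding it.

The comparison should be run with deac-aminoATP for both enzymes at the planned concentrations, with a chemical quench time course under the same conditions to establish that any second phase comes before cleavage. Confidence in this choice of analog is high, although whether its label senses the rearrangement remains for the experiment to show.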